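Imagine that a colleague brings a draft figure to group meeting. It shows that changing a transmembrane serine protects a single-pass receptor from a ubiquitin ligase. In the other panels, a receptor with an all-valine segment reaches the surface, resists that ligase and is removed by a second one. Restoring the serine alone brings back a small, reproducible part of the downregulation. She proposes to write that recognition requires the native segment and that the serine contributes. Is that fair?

Her reading is right. A protective point mutation misleads when the ligase can still act after the whole segment has been replaced. Her all-valine receptor resists despite reaching the surface and responding to another ligase, so the requirement is already demonstrated. The serine's partial rescue supports its role, since one important residue may restore only a small share of the full effect. She should keep the figure and state, as proposed, that this ligase requires the native transmembrane sequence and that the serine contributes to recognition.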